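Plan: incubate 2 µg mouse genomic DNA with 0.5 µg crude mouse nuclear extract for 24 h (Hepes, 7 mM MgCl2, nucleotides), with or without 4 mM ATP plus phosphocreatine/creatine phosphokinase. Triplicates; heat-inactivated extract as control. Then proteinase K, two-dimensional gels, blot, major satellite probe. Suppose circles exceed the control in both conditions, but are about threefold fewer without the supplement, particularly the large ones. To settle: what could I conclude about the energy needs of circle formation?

My blot responds to satellite DNA that is still circular after 24 hours, so it measures formation minus destruction. The excess over heated extract points to a heat-sensitive activity, but that control also lacks active nucleases, so it can't tell me how DNA survives in the two working reactions.

What would I see if circle formation gained nothing from added energy? ATP binds magnesium roughly one to one, so omitting 4 mM ATP raises free magnesium from roughly 3 mM towards 7 mM, less whatever the other nucleotides bind. That could speed up nucleases in the crude extract, while loss of ATP could also reduce nick repair. Shorter templates can't make large circles, and large circles are bigger targets for cutting. A threefold loss needs only about one extra break per circle-sized length, which is very plausible over a day. I would then see fewer circles, especially large ones, which is exactly this result.

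Conversely, do the remaining circles show that no energy is needed? My unsupplemented reaction still contains nucleotides, which may include ATP or phosphate donors that regenerate it. So little extract probably contributes little free ATP, but its ligases can arrive already adenylated, each able to seal one nick. Since a sensitive satellite probe needs few circles, these sources could be enough.

I could therefore conclude only that the supplement raises the recovered yield about threefold and that detectable formation doesn't need it. I couldn't conclude that formation itself is either ATP-stimulated or energy-independent. I would first compare the linear DNA's size distribution between conditions, then repeat as a time course with matched free magnesium and a spiked circle to track survival. I would also omit the nucleotides, deplete ATP with apyrase and add ATP back after removing the enzyme, remembering that precharged ligase survives depletion.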